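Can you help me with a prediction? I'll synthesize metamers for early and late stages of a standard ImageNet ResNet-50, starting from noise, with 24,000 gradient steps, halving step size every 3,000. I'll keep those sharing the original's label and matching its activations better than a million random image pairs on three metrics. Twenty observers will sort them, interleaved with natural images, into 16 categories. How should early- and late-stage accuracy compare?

Early-stage metamers should be recognized about as well as the natural images, while accuracy for the latest stages should fall steeply, probably to near the chance level of 1 in 16, or about 6%.

Early layers retain so much local spatial information that matching their activations nearly reconstructs the picture. Late layers discard much more, leaving many images that produce almost the same response. Starting from noise, gradient descent in a standard ResNet-50 tends to find ones that look like noisy texture to people, even though the network assigns the original label.

Deeper stages can be harder to optimize, so could poor recognition simply mean poor matches? That would require failed syntheses to reach your observers. Your long, decaying schedule favors convergence, and you keep only images that preserve the label and beat a million random pairs on all three metrics, so such failures are screened out. The interleaved natural images also establish that observers can do the task. You can read the late-stage drop as the network having invariances that people do not share.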